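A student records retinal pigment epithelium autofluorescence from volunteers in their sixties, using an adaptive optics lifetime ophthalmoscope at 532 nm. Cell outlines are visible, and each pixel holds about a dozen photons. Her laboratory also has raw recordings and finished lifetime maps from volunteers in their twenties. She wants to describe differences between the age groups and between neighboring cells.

Such data arise from timing scarce photons under eye-safe illumination. Conventional maps fit small pixel kernels, each containing few late arrivals.

**How should she obtain each cell's lifetime?**

She should sum raw histograms inside each complete cell, omitting one-pixel borders. Given at least 300 photons, she fits two exponentials by maximum likelihood and calculates τm = a₁τ₁ + a₂τ₂, with amplitudes totaling one.

**Can she compare these values with the finished maps?**

No. Pooling tends to lengthen lifetimes, perhaps by exposing the slow tail, and this would mimic aging. She must process both groups identically. The offset can vary with counts and estimator, and reports conflict, so she should measure it by analyzing the same recordings both ways.

**What best distinguishes neighboring cells?**

Phasor coordinates do, because individual fit components remain unreliable after pooling. From each histogram h(t), she computes g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times the pulse rate.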